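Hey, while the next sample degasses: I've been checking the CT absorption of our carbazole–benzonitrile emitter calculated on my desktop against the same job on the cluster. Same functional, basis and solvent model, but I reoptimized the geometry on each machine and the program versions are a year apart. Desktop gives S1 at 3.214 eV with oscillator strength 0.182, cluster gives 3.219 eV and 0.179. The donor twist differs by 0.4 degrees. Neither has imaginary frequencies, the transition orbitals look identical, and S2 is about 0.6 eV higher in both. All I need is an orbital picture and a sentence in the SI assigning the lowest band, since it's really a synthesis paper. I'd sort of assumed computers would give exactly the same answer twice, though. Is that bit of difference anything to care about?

No, that's excellent agreement. The 0.005 eV difference is about 0.6 nm here, far below the typical TDDFT error of a few tenths of an eV, and the oscillator strength change is just as harmless.

Optimizations stop once they're within a tolerance, so a soft donor twist can finish at slightly different angles. Versions can also differ in default grids or solvent cavity details.

Pick either run, use it for both the picture and the numbers, and give that program version and those coordinates in the SI. With the desktop result, you could write: "The lowest absorption band is assigned to the S0 to S1 transition with carbazole to benzonitrile charge-transfer character (calculated 3.21 eV, f = 0.18)." There's no need to rerun anything.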